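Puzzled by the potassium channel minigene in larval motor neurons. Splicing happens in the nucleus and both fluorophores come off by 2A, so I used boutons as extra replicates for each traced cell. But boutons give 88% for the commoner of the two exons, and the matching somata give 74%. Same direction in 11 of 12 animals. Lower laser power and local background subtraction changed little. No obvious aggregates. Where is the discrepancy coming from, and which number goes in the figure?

Show both numbers as reporter fluorescence fractions, labeled by compartment, with animals as your n. Boutons share one nucleus, so they aren't independent replicates.

Your checks make saturation, bleaching and background unlikely. I'd suspect a real compartment difference: in larval fly motor neurons, reporters for mutually exclusive exons can favor the dominant exon more in terminals, even with 2A. The cause is unknown, and it may not hold for your gene.

Test it by swapping the fluorophores between exons. The upstream one must lack stops when read out of frame (EGFP or mRFP1, not TagRFP-T). If boutons still boost the same exon, the shift is exon-linked. If it reverses, it follows the color.

The swap also calibrates each compartment. With R1 as red/green when exon B is red, and R2 as green/red when B is green, the reporter's B:A ratio is sqrt(R1 × R2).

Other possible causes:

1. The fluorophores may differ in lifetime or maturation, and protein reaching boutons tends to be older. Red proteins can also persist in somatic lysosomes.
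2. Incomplete 2A cleavage may leave channel sequence attached, affecting trafficking. Look for larger products on a western blot, and try tandem 2A sites if you find them.
3. The nerve cord and muscle surface can attenuate the colors differently. Light from neighboring somata can also survive the swap, so try sparser expression.

Meanwhile, express both fluorophores at a fixed ratio with the same driver. A gap like yours, about 2.6-fold as an exon ratio, would implicate fluorophores or optics.

Before calling either number exon inclusion, run minigene-specific and endogenous RT-PCR on larval CNS. Neither number shows where the channel isoforms sit.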